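Quantitative expectations carry the traits of the species in which they were formed. With human serum, much of the cholesterol leaving stimulated macrophages passes through the transporter ABCA1. Applied to mouse serum, that expectation is severalfold too high, possibly because the transporter's preferred acceptor is scarcer. The error leans toward the familiar species.

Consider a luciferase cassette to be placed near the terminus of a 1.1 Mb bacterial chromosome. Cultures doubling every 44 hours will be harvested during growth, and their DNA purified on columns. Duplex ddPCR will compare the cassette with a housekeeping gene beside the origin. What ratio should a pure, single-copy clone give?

The customary answer, almost exactly 1, takes its replication time from better-known bacteria, and will lean toward them as the serum estimate leans toward humans. For full origin-to-terminus separation, the origin is in excess by 2^(C/τ), where C is replication time and τ is doubling time. A large τ helps only if C stays small, and here it probably doesn't. The cassette should therefore read low, falsely suggesting contamination with unmodified cells.

In this slow grower, origin-proximal sequence can read 1.3–1.7 against the terminus. Inverting that gives roughly 0.6–0.8, a prediction to be checked. Measure the native insertion site against the housekeeping gene in wild type at the same growth stage. For the count itself, use a single-copy gene within 10 kb of the cassette, outside the homology arms and absent from the vector, and set acceptance limits from replicate wild-type native-site/neighbor ratios.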